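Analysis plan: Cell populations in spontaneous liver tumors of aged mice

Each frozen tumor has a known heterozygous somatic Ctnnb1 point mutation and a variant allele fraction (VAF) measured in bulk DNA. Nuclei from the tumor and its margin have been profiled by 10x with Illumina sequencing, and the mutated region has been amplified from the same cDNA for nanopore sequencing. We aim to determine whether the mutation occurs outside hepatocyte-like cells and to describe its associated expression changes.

We will assign the mutation to cell types using only molecules corroborated by Illumina reads. Accepting every well-supported nanopore consensus with a valid barcode can substantially overstate the mutant population and could falsely extend the clone into other lineages.

Call sets. We will tabulate the short-read barcode and UMI pairs assigned to Ctnnb1 in retained nuclei. Long reads covering the site will enter a permissive set on a barcode match, and also a strict set if the full pair matches. Each set will undergo separate quality-weighted UMI consensus calling and Bayesian genotyping per nucleus. Most nuclei may receive no call.

Calibration. For every tumor, both mutant fractions will be compared with 2 × VAF × mean(1 − 0.5^n), where n is the number of molecules in each genotyped nucleus. This assumes balanced diploid heterozygotes, so hepatocyte polyploidy, tissue sampling and differential capture will be considered. An unexplained severalfold excess, or calls in independently verified negative cells, will trigger higher read and UMI thresholds and reassessment.

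Lineage controls. Immune and endothelial nuclei should lack a mutation acquired in adult epithelium. Nevertheless, strict mutant calls among them will prompt DNA genotyping, preferably in single nuclei, before exclusion. Presumed negatives can be uncertain, as the disagreement between labs over microglia in cortical dysplasia illustrates.

Primary analysis. Carrier types will be defined exclusively by strict calls. Types with few genotyped nuclei will be reported as unresolved, and those barely expressing the gene will require DNA genotyping.

Expression analysis. Within carrier types, mutant and reference-only nuclei will be compared using permissive calls, recovering power lost through strict matching. False positives will persist, and true mutants will appear reference-only with probability 0.5^n. Effects must therefore agree in direction with the strict analysis.

Limitations. This procedure rests on limited human brain data, and its strict error rate is unmeasured. Cleaner lineages may partly reflect fewer calls. Key findings will be checked by joint DNA and RNA profiling where tissue permits.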